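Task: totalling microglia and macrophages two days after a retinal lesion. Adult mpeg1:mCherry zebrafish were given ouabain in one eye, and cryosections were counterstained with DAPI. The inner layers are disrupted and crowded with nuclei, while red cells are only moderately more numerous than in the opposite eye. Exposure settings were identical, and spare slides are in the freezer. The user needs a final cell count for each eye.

Likely problem: The red count is too low. Many apparent macrophages lack mCherry in freshly lesioned retina, even though control leukocytes are essentially all labelled.

Remedy: Stain the spare slides for L-plastin with a green or far-red secondary. Score all intact nuclei within L-plastin-positive cytoplasm, including cells with no mCherry. Do not assume that an anti-mCherry antibody will recover them, as this is untested.

Verification: On adjacent sections, confirm that Mpx-positive neutrophils are rare and that H&E shows mainly vacuolated cells containing debris. If either check fails, report total leukocytes.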